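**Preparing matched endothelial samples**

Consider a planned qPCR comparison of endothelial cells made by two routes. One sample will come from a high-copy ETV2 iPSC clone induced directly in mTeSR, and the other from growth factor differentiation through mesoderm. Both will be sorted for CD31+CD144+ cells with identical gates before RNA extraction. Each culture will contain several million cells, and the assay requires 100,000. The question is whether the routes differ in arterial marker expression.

The choice of induction medium matters most when a culture will be used unsorted. In high-copy clones induced from pluripotency, mTeSR leaves more non-endothelial cells than plain DMEM/F12, and their RNA would contribute to a whole-culture extract. Laboratories differ in whether they see this advantage, so anyone using unsorted cells should compare purity and yield in their own line.

In this design, however, every sample passes through the sorter. The purity of the material assayed is set by the sort, and unconverted cells are discarded before extraction. Yield is no constraint either. With roughly four fifths of an mTeSR culture expected to be endothelial, there will be far more cells than the assay needs. Optimizing the medium would add work without improving the comparison.

Induce with doxycycline in mTeSR as planned. Sort both preparations with the same gates, and rerun a small portion of each to confirm purity, as for any sort. Then extract RNA from equal numbers of cells and proceed with the qPCR.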